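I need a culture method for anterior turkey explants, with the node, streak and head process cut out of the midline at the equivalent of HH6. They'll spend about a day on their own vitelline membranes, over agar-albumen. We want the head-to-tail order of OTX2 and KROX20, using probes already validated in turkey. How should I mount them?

Probe cross-reactivity would be the usual doubt, but ours are validated in this species.

What concerns me is asking a sheet with its middle removed to keep its geometry overnight. Growth pushes unattached parts towards empty space, so domains can trade places without any cell changing identity.

My empty space would be the slot between the neural plate halves. Loosely held chick halves run together and get forced back into it, often leaving OTX2 posterior to KROX20. That's only a suspicion for turkey, but it could hand me a false polarity defect.

I'll borrow the chick remedy of closure plus tight confinement. With yolk and saline cleared, I'll coax the edges into contact, then fence the entire explant closely with membrane burns at about 250°C. I'll note the axis and make sure the seam is still shut. In a pilot, I'll vary the burn distance and film closed and open explants. If the method transfers, the closed ones should heal and keep OTX2 in front.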